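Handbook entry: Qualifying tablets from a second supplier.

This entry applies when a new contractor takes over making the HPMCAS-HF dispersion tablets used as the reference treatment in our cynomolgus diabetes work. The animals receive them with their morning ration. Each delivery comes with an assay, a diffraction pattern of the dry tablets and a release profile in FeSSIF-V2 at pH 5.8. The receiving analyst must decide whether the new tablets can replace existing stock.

1. Compare both supplies and crystalline drug in FeSSIF-V2 at pH 5.0, 5.5, 5.8 and 6.0, covering the fed monkey's reported intestinal range. Matching certificates can conceal failure below 5.8, where this polymer dissolves poorly.
2. Stir at 75 rpm for five hours, because faster stirring can hide gelling.
3. Divide concentrations by each medium's crystalline solubility. Ratios near or below 1 mean no amorphous advantage.
4. Inspect residues microscopically, since higher pH may not rescue crystallized drug.
5. Flag low ratios at 5.0–5.5 with crystals as risking reduced, much delayed exposure. Confirm in animals, because supporting evidence is limited.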